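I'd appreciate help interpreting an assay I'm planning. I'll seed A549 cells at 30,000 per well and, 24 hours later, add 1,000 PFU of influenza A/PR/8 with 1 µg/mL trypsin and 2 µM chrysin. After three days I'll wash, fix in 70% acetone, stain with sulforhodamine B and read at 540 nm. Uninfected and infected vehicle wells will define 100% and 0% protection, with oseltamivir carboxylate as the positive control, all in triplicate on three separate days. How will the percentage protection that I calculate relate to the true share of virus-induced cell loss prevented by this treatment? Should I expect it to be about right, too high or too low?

Let's start with the amounts. Assuming a 96-well plate, we have roughly 50,000 cells at infection, so the multiplicity is about 0.02. With trypsin supporting cycles of roughly 8 to 12 hours, three days allows six or more rounds, enough to produce measurable loss. A549 cells can clear less completely than MDCK cells, but our infected control sets that scale. Trypsin is in both controls, so in the usual serum-free medium we mainly need the uninfected monolayer to stay attached.

Next, could the stain saturate? Our uninfected wells will be confluent, at perhaps 60,000 to 100,000 cells. Sulforhodamine B follows attached protein, but absorbance above roughly 2 can flatten on some readers and inflate intermediate protection. We would need substantial compression to change the interpretation, and we can see high readings and simply dilute the solubilised dye.

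Could chrysin change the signal independently of infection? At 2 µM in 200 µL we have about 0.1 µg, which is washed away and barely absorbs at 540 nm anyway. Marked growth inhibition generally takes tens of micromolar, so we expect little here, and chrysin-only wells would confirm it. The cells may conjugate much of the compound over three days, but that would reduce the real protection from this treatment, which we would then measure correctly.

So we should expect the percentage to be about right. Treated minus infected, divided by uninfected minus infected, estimates the share of net cell loss prevented at 72 hours, even if that share turns out to be small.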